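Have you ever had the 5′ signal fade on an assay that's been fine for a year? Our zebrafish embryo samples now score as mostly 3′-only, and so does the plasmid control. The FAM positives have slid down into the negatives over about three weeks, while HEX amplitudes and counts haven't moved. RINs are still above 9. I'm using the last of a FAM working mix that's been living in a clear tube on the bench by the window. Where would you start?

I would start by replacing that FAM working mix. Fluorescein bleaches in daylight, and a clear tube by a window fits a gradual fade over three weeks. The plasmid failing too, with HEX steady and RINs above 9, points to the 5′ assay, so your embryo RNA is very probably fine.

1. Make a fresh mix from frozen, dark-stored stocks at your validated concentrations, typically 900 nM of each primer and 250 nM probe in the final reaction.
2. Run the old and fresh mixes side by side on the plasmid, one previously good cDNA and a no-template control. If the fresh mix restores FAM separation and the double positives, you have your answer and can discard the old tube.
3. Compare the FAM negative cloud with an older run. A lower baseline suggests bleaching, while a higher one suggests probe breakdown separating the dye from its quencher. An unchanged baseline could mean degraded primers. Fresh mix fixes all three if the stocks are sound.
4. If the fresh mix is also weak, run another trusted FAM assay. If that looks normal, reorder the 5′ probe and primers. If it is dim too, have the reader's FAM channel checked.

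Don't try to rescue the affected runs by lowering the threshold. Once positives merge with negatives, molecules carrying both ends get scored as 3′-only, and you can't reliably recover the counts. Plot the plasmid's FAM separation by date to find when the slide began, then rerun samples from that point using stored cDNA.

From now on, keep small aliquots in amber or foil-wrapped tubes at −20°C, and record the control's amplitudes on each plate so you can catch a fade before it changes your calls.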